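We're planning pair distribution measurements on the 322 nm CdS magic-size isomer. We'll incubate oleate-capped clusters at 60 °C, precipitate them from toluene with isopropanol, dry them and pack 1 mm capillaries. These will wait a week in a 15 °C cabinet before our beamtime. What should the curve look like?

Intact material should give sharp correlations ending by 10–20 Å, with a split feature near 8 Å. However, you're assuming that a changeable structure will survive routine treatment, and such treatment can substitute a close relative unnoticed. Iron routinely added to enzyme assays can likewise leave an isomer in place of a peroxide product, probably by breaking its oxygen–oxygen bond.

Your vulnerable stages are washing and waiting, so you might report an overly large, ordered structure, or the wrong isomer. Oleate clusters can partly become quantum dots during purification, for reasons nobody has established. Reports conflict, so test your own material.

Make the precursor with phenylacetic acid, and try an aprotic antisolvent, because alcohols can favor the 311 nm form. Check an aliquot after every wash for peak shifts or longer-wavelength absorption. Skip the week in the cabinet, since powder can convert to 311 nm at 15 °C. Dry quickly just before beamtime, control temperature until the scan ends, and then confirm that the peak remains at 322 nm.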